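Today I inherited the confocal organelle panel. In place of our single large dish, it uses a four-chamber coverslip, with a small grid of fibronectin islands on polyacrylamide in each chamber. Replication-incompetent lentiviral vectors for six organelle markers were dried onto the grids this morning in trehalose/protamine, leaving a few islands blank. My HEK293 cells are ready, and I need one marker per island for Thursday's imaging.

I will seed straight onto the dry grids, with no rinse before or afterwards. The coverslip then sits still for 30 minutes at room temperature and goes smoothly into the incubator in the same medium.

Washing each chamber feels cleaner, but it can mix the markers, possibly by sweeping vector or loosely attached cells between islands. Left alone, the vector largely stays put, and the gel already restricts growth. Support for this is only qualitative, so on Thursday I will check what fraction of cells on the blanks fluoresce.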